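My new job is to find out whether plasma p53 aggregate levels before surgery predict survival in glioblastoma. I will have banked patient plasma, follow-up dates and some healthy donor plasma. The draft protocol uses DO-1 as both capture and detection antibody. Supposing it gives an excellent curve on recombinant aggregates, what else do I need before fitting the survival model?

I need readings that reflect disease. DO-1 binds p53 regardless of folding, and using it on both sides can put healthy plasma almost level with patient plasma. I could end up modelling survival against background, which no recombinant curve would reveal.

Capturing with DO-1 and detecting with biotinylated PAb240, whose epitope is exposed by unfolding, separates patients from controls much better, despite roughly sixfold less patient signal. I will switch detectors, confirm the separation on some patient and donor samples, and only then measure the bank for the survival analysis.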